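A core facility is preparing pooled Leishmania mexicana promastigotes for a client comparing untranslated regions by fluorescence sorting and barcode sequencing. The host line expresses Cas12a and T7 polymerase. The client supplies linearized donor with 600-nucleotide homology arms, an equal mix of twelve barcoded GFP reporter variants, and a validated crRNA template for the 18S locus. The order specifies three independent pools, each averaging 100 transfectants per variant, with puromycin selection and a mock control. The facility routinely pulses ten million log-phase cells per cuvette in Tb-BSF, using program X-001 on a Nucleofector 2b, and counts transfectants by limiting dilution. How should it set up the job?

Each pool needs about 1,200 independent transfectants, or roughly one per 8,000 cells pulsed. With a validated guide, Cas12a cutting and long homology arms, that is a plausible yield from one cuvette, and the routine count will reveal any shortfall. At an average of 100 per variant, sampling variation is about ten percent, so chance loss of a variant is negligible. Division before plating could inflate the count, but prompt limiting dilution avoids that, while the mock will expose inadequate selection.

The less visible question is where the donor molecules end up. A permeabilised cell can take up several, and the 18S target is repeated, so one parasite could integrate different variants at different copies. It would survive puromycin and count as one transfectant, yet be sorted on its combined fluorescence, assigning the same brightness to every barcode it carried. This would tend to flatten the differences between untranslated regions, and all three pools would share the bias. Multiple integration may well be uncommon, but neither colony counts nor bulk sequencing would show it.

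Persistent free donor is a smaller concern, because unintegrated linear DNA should be degraded or diluted during selection. Transfecting variants separately would prevent mixed cells, but the donor arrives already pooled, and thirty-six transfections would be hard to justify against an unmeasured risk. Reducing the DNA in advance could likewise sacrifice coverage for no benefit.

The facility should run three separate transfections and the mock under its usual conditions, plating a measured aliquot for limiting dilution before appreciable growth. The only addition should be to amplify and Sanger sequence the barcode from about ten clones per pool, taken from dilutions with few positive wells. If mixed traces are absent or rare and the counts meet the order, the pools can be released. If they are common, the transfections should be repeated with less donor across more cuvettes.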